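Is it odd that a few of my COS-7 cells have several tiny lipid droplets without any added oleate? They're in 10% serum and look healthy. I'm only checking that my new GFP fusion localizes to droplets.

No, that's normal. COS-7 cells take up fatty acids and lipoproteins from 10% serum and often carry a few small droplets, with plenty of variation between cells.

For your localization check, I'd still add oleate, because tiny droplets look like dots and are hard to distinguish from aggregates or vesicles. Give 100 to 200 µM oleate complexed to BSA overnight, starting about six hours after transfection, and keep an untreated well alongside. A surface-binding fusion should then form clear rings in a single confocal slice.

Counterstain with LipidTOX Deep Red at about 1:1,000 for 30 minutes, since BODIPY 493/503 and Nile Red both overlap with GFP. Image live or fix in 4% formaldehyde for 15 minutes, avoiding methanol and Triton, which disrupt droplets and can strip their proteins. Judge the dimmer expressing cells against a GFP-only control, as excess protein in the cytosol or ER can hide the rings.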